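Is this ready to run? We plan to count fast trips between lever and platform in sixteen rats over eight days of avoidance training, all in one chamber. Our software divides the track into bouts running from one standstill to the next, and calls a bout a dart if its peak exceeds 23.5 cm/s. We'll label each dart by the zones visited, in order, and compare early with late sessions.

Whenever events are selected by intensity, I check what sets their boundaries. If the threshold also starts and stops the clock, the slow opening and close are lost. With darts, that can leave a few centimetres of sprint, so a run from the lever appears to be activity at the platform. Such fragments need about a second of surrounding track on each side before they reveal a route.

Your bouts, however, run from standstill to standstill. The speed criterion only decides which complete movements to keep, so each dart already includes its origin and destination. There is nothing for added track to recover.

Go ahead as written. Label the bouts within their present boundaries, use the visit order to separate runs to the platform from returns, and compare the sessions.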